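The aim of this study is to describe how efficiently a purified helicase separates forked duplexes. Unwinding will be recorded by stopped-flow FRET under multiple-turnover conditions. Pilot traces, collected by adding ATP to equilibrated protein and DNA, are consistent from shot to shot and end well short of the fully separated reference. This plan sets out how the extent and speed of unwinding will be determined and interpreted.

The conventional analysis would fit these traces and attribute the shortfall to reannealing or inactive protein. That overlooks the starting procedure, which can itself hide about half the activity.

Our primary comparison will therefore be between two mixing orders. Enzyme will spend five minutes at 37 °C either with DNA, before ATP is added, or with ATP and magnesium, before DNA is added. Final compositions will be identical. Purified monomer will be included, because the effect does not require oligomers.

For each order we will obtain rates and total amplitude, A1 + A2, from F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], retaining the second exponential only when needed. ATP lost during preincubation will be calculated as basal kcat × enzyme concentration in the syringe × time. An ATPase-dead variant should show no increase.

Support for this effect comes from a single enzyme, so we may find no difference. We would then turn to reannealing, loss of activity and ATP supply. All amplitudes will be labeled by order, substrate and turnover regime.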